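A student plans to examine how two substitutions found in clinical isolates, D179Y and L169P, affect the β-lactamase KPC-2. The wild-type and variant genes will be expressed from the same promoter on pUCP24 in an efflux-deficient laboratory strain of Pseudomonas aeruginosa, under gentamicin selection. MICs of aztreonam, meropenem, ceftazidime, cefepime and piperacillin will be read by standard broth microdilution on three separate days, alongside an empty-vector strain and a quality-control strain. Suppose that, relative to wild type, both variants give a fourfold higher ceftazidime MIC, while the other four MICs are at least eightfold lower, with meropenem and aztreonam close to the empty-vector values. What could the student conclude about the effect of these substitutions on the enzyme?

My first question is whether these MICs reflect what the enzyme does or how much of it is present. Both substitutions lie in the omega loop, where changes can destabilise the protein, and a shared promoter doesn't guarantee equal periplasmic levels. Less enzyme could certainly lower four MICs.

But could it produce the whole pattern? Less of an otherwise unchanged enzyme should lower the ceftazidime MIC too, or leave it alone. More enzyme could raise that MIC, but would not cut the others eightfold. With the same host and vector, I can't get these opposite shifts from abundance alone. If the variants are scarcer, their gain against ceftazidime is greater per molecule than it looks. I also doubt that the rise is reading error, since fourfold is two dilutions, seen in both variants with testing on three days.

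So I would conclude that both substitutions alter KPC-2's substrate profile, improving protection against ceftazidime at the expense of the other four drugs and nearly abolishing protection against meropenem and aztreonam in this host. Reduced abundance might contribute to the size of those losses, and MICs don't separate tighter ceftazidime binding from faster turnover, but the trade-off in specificity stands.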